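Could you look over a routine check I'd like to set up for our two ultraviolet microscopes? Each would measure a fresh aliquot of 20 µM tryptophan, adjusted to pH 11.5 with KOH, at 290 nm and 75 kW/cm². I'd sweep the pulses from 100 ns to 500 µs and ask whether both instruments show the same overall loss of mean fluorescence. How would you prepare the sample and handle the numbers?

The standard approach is to normalize to the shortest pulse and read off how far the signal falls. Its weakness is the assumption that longer pulses only make the sample dimmer. That fails for intensely excited free tryptophan near pH 2 with less than millimolar buffer, where the signal turns upward over 0.5–10 µs. Such samples call for 40 mM HEPES or a fit that includes proton exchange. Without buffer, a weaker upturn persists at intermediate pH.

Your KOH puts the sample well past pH 9.4, beyond which a slight microsecond decline takes the upturn's place. You are comparing total losses, so you needn't identify the process behind that decline.

Confirm the pH of each aliquot, and match temperature, irradiance and duty cycle between instruments. Subtract a solvent blank, correct for total illumination time, and divide each curve by its 100 ns value. Take one minus the normalized 500 µs value as the loss, and judge the difference between microscopes against the scatter of repeat aliquots. Go ahead with KOH alone.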